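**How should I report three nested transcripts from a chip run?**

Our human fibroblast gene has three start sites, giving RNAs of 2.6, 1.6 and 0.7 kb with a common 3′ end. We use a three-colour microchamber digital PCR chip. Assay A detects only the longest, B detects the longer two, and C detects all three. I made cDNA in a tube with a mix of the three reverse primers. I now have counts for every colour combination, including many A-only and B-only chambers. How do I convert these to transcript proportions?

The mix of three reverse primers is what stands out. It lets one RNA produce separate cDNAs that settle in different chambers. None of your transcripts contains A or B without C, so those single colours are a warning. Your C-only count is probably inflated as well, and you need new cDNA.

1. Start with cold, gently extracted RNA, ideally with an integrity number above 9, and treat it with DNase.
2. Copy about 500 ng using SuperScript IV and **just one gene-specific primer, immediately downstream of C**. The resulting continuous strands can preserve linkage across nearly 3 kb.
3. Use your chip's master mix, trying 900 nM per PCR primer and 250 nM per probe. Load a dilution series and cycle.
4. Analyse loadings with under 20% of chambers showing any colour. Read ABC as long, BC as medium and C alone as short.
5. For each pattern's fraction f of all chambers, −ln(1 − f) approximates copies per chamber at low occupancy. Adjust for chamber volume and dilution, then divide each concentration by their sum. Dilute further if the ABC share is still falling, because separate molecules can coincide.

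This is a droplet recipe, so check it on your chip. Full-length DNA should give no more than roughly 6% incomplete patterns. Next, run synthetic long RNA and compare its Poisson-corrected intact fraction with electrophoresis. Finally, knock down the longer forms and see whether the short count stays level. If it drops, truncated copies may be contributing to it.

You may see one-step chemistry recommended, since it can roughly match electrophoresis for two regions on synthetic RNA as long as 9 kb. Evidence with more regions is thin. Either workflow can create apparent fragments, and nobody knows why labs' experiences differ, so keep the known RNA control whichever you use.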